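What could a fly's synapse have in common with a tuna survey? Physiologists use tiny spontaneous signals in muscle to measure the effect of one vesicle of transmitter. At overexcitable synapses, several vesicles probably discharge at once. The yardstick is then too long, and every response seems to contain fewer vesicles than it does.

Spotters searching for tuna, meanwhile, probably record a distant scatter of schools as one patch, though they would split it at close range. Far away they report fewer, bigger patches for the same amount of fish. Both methods give a crowd a single entry.

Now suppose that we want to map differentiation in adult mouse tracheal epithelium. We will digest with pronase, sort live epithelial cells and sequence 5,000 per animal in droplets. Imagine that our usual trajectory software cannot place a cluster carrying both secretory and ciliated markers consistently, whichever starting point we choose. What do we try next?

Notice that we have again called each entry an individual, in material whose members were fastened together. A secretory cell stuck to a ciliated one would yield an oversized signal, as the vesicles do, under one label, as the schools do. More tuning might simply draw a developmental path through that pair. And although a surveyor can just add up the fish, we need to know who contributed what.

In some dissociated epithelia, doublet estimates reach around 30% even with sorting, probably because junctions hold. The platform's loading figure misses such pairs. For trachea this is only a suspicion, and real transitions occur, so test before you name or delete. Within each animal, average the two parents' mean normalized profiles. Doublets should match that artificial pair at a correlation of 0.99 or higher, better than either parent. Before removal, also require higher UMI and gene counts, concentrated DoubletFinder calls and no distinctive genes. Keep clusters with proliferation markers, other markers of their own or ordinary counts, and stain tissue to see whether single cells carry both programs.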